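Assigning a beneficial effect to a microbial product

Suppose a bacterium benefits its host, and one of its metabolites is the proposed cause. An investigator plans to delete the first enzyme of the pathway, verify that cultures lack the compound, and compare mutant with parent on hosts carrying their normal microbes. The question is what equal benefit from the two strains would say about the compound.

Equal benefit leaves its role unresolved, because the remaining enzymes may convert an intermediate arriving from outside. On agar, Pseudomonas protegens lacking GacA converts supplied phloroglucinol into DAPG even without the early enzyme PhlD. Other systems need checking individually.

Delete a later reaction in frame in the same background, and compare the parent and both mutants on the host. Also culture all three with a non-inhibitory dose of intermediate, including solvent and intermediate-only controls, and measure product and activity. A mutant that feeding rescues cannot exclude the metabolite. Call the strain's own production probably dispensable only if neither deletion weakens the benefit.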